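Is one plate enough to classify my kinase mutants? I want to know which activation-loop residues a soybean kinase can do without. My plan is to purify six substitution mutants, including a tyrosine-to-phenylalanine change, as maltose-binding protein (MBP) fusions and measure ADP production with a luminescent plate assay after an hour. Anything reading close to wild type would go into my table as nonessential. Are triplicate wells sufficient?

Make glutathione S-transferase (GST) fusions too, and compare each mutant with wild type under both tags in the same run. Extra wells only repeat the answer given by one preparation of one construct.

The reason to check is Arabidopsis SnRK2.6 Y182F. It can be active with MBP and almost dead with GST, while wild type works with both, and it fails to rescue plants lacking the kinase. The cause is unknown and need not be the tag. Your kinase may behave differently, but a healthy wild-type well cannot tell you that.

1. Verify all sequences, and include a kinase-dead control for each tag.
2. Run short time courses at equal molar enzyme concentrations. After an hour, a slow mutant could have caught up with a wild-type reaction that has levelled off.
3. Measure autophosphorylation and substrate phosphorylation separately. ADP production pools them, so also run labelled reactions, keeping each mutant's two fusions and their controls on one gel.
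4. Within the linear range, calculate (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate) for each tag.
5. Repeat with fresh preparations. Where the tags agree within the variation between preparations, report that ratio.
6. Describe a reproducible disagreement as construct-dependent, and treat that mutant as impaired for now. Try removing the tags and reassaying, bearing in mind that folding differences can survive cleavage.
7. Express any apparently unaffected mutant from its native promoter in a null background, beside a wild-type rescue with comparable protein levels. Failure shows a functional defect, though it does not separate catalysis from regulation.

Head your table "activity relative to wild type", name the tag beside each value, and reserve "nonessential" for residues whose mutants rescue the plant.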